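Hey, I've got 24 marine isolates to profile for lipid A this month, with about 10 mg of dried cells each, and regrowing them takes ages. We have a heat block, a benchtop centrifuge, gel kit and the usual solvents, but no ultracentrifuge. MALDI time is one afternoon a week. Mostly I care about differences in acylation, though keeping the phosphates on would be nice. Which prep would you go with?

I'd use a small-scale Bligh-Dyer extraction with pH 4.5 hydrolysis, which suits your equipment and generally preserves acyl chains and phosphates. Use 3 to 5 mg per isolate so you have a second attempt.

Rinse the cells with PBS to reduce sea salts, then extract in 1.9 mL of chloroform/methanol/water (1:2:0.8) in glass for 20 minutes. Spin at 2,000 g for 15 minutes and wash the pellet with the same mixture to remove phospholipids. Let the solvent evaporate, disperse the pellet in 0.45 mL of 50 mM sodium acetate, pH 4.5, and heat at 100 °C for 30 to 60 minutes. Cool, add 0.5 mL each of chloroform and methanol, mix and spin. Wash the lower phase with fresh upper phase and dry it. Redissolve in 30 µL of chloroform/methanol (2:1) and run in negative mode with norharmane.

Spend the first MALDI afternoon on three isolates and an E. coli control, the next two on the rest, and the last on repeats. Even close relatives can cleave differently, so for each isolate, run proteinase K digested aliquots from before and after heating on a silver-stained gel. The intact LPS should disappear.

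For poor release, include 1% SDS during hydrolysis and wash it out with acidified ethanol. If LPS persists, increase time, acid and SDS stepwise, just until it clears. This can strip phosphates and acyl chains, so confirm those spectra by a second hydrolysis method. For that, or for stubborn isolates, try isobutyric acid/1 M ammonium hydroxide (5:3) at 100 °C for 2 hours, though this normally needs freeze-drying and can cost some phosphate. Keep every residue until you have a spectrum, since you can hydrolyse it again.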